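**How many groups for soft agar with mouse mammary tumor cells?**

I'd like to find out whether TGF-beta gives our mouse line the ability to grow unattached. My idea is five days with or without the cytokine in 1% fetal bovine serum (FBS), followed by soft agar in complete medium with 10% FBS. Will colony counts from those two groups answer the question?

**Best answer:** Use three groups, the third being untreated cells that stay in 10% FBS until harvest. In the human line LS174T, cells that normally grow in agar do so poorly following five days or so at 3%, even with full serum in the gel. That is bench experience only, and it isn't established for mouse cells or 1% serum. Should yours act similarly, TGF-beta could get credit for an ability they had all along.

Lift every group identically, embed equal viable numbers, and compare the untreated groups first. Keep the 1% control, since it isolates the cytokine's effect in that medium.

Is the 10% preculture certain to give you colonies? No. Your line may grow badly in agar whatever its serum history, and the extra group is how you find out.

If the untreated counts are alike, go with your two-group design for this schedule. If the 1% count is lower, run both controls again with TGF-beta in 10% FBS added, and claim above-normal growth only if that group surpasses the 10% control.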